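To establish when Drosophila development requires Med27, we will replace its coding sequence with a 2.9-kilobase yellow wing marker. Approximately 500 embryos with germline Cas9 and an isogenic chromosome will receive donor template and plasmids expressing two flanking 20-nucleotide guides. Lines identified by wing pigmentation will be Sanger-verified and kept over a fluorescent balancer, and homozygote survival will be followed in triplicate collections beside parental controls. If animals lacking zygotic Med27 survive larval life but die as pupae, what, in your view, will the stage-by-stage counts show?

A homozygous embryo begins life with whatever Med27 RNA and protein its heterozygous mother supplied. It hatches, feeds and moults as that supply dwindles, then meets the transcriptional demands of metamorphosis unable to make more. Injection and Cas9 exposure lie generations behind it, and its lack of balancer fluorescence identifies it throughout. Maternal product could conceal an earlier requirement, but that limits the interpretation without changing the counts.

The animal could also inherit an off-target lethal mutation linked to the deletion. To obscure pupal death, that lesion would have to disable an essential gene on the same chromosome and kill earlier. With two well-chosen guides and a viable isogenic starting chromosome, this is unlikely in any one line and much less likely across independent lines. Sanger sequencing of the locus does not exclude it, but placing the allele over a deficiency would readily confirm the lethal stage.

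The counts should therefore show homozygotes at about a quarter of fertilised eggs, rising to about a third of living larvae once balancer homozygotes have died. Sorted nonfluorescent larvae should survive to pupariation at close to the parental rate, possibly with some delay. Their survival should then collapse during the pupal stage, leaving dead pupae and no homozygous adults, while heterozygous siblings and parental controls eclose normally. This would show that zygotic Med27 is required to complete pupal development, leaving open an earlier role covered by maternal product.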